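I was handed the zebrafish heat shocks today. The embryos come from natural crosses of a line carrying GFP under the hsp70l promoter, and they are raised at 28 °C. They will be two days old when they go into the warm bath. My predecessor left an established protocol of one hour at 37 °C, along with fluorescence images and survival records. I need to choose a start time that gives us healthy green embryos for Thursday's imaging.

Do I need to scan start times minute by minute? That matters when heat is used to double a zygote's genome, because tolerance changes sharply during the first cell cycle and is best in the short gap between pronuclear fusion and prophase. My embryos will be two days old. Fusion is long past, and their cells no longer divide together, so shifting the start by a few minutes selects no special stage. I will use the established protocol, leave a few hours for GFP to appear, and check fluorescence and morphology as usual.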